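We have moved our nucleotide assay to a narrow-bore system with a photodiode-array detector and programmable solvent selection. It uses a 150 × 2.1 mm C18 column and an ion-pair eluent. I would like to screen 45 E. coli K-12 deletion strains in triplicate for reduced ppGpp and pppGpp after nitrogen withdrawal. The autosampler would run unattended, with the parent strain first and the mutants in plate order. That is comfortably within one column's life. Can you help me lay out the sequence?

As written, your sequence could make late strains look like hits. Within roughly 30–50 injections, part of the ppGpp signal can slump into a broad hump that escapes integration. Divalent metal accumulation is the probable reason, and a narrower column offers no assured protection.

Start by programming an EDTA cleanup after every 20–25 injections, provided the column is rated for pH 8. Your bed has about a fifth the volume of a 4.6 mm one, so try 4 mL of 5% acetonitrile, 4–6 mL of 50 mM EDTA at pH 8.0, and straight afterward 6 mL of 5% acetonitrile. Allow extra to clear the tubing, as EDTA precipitates on meeting concentrated organic solvent. Finish with your regular organic step and enough ion-pair eluent to stabilize retention.

Next, shuffle the strains and include the parent in every block. Make each tenth vial a ppGpp standard, and judge its area, width and symmetry against the fresh column's. ATP and GTP can pass while ppGpp fails. Onset is poorly characterized across instruments, so shorten the blocks if necessary. Distortion that survives EDTA suggests a damaged column.

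Then pilot extracts spiked at the levels a weak mutant would contain. Low ppGpp, and pppGpp at all, may be invisible despite washing. In that case, measure both separately on a conventional HPLC with a strong anion-exchange column, 150 × 4.6 mm with 5 µm particles. Hold the eluent at 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile, at 1.5 mL/min, and record 252 nm. Track its shortening retention with spikes every 10–20 runs, and collect around five OD600 units for near-basal levels.

Finally, harvest by fast filtration into chilled acetic acid. Add standards to duplicate frozen samples before extracting, and divide each nucleotide's measurement by its recovery, which is (spiked area − unspiked area) / pure standard area. Rank the strains on those corrected values.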